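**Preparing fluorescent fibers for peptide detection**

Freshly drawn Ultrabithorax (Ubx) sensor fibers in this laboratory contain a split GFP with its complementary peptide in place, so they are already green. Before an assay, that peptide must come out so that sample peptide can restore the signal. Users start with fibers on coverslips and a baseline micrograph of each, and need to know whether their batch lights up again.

1. Soak for 10 minutes in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl. Low salt seems helpful for expelling peptide, but the exposed pocket's negative residues apparently then stick to positive Ubx.
2. Wash three times, 10 minutes each, in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl. Screening must continue during refolding. At 0.5 M sensing fails, and at 1.5 M background dominates.
3. Incubate overnight with 120 µM peptide alongside a peptide-free control. The difference verifies binding. Recheck after any reuse, because repeated cycling is unproven.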